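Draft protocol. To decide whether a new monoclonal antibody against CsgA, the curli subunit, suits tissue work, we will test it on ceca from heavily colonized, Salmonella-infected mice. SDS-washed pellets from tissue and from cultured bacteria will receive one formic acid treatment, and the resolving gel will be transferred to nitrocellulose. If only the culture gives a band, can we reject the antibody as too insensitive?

Comments. The two samples differ in how deeply the target is buried, yet get identical treatment. An agent that cannot get through the surroundings leaves its target unchanged, and later steps have nothing to work with. Thus DNA in thick fixed sections escapes a restriction enzyme that digests thin ones, possibly through limited diffusion.

Cecal debris may similarly keep acid from the fibers. You could discard a good antibody because its antigen never reached the membrane. Tissue curli can remain in the well after one treatment, while three bring out CsgA monomer and dimer. Before judging the antibody:

1. Disperse each tissue pellet in 500 µL of 90% formic acid in a fume hood.
2. Freeze for 1 hour at −80°C and lyophilize for 24 hours.
3. Complete three such rounds, using fresh acid each time.
4. Load in SDS sample buffer without boiling, and transfer the entire gel, wells included.
5. If only the wells stain, give that material more rounds and blot again.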